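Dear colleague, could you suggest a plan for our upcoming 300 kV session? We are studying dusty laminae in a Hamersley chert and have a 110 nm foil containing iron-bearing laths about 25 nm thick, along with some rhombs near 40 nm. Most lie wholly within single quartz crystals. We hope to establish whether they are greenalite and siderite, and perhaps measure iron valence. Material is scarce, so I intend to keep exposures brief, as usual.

What stands out is that your particles lie wholly within quartz, so even the finest probe must traverse both crystals. Brief exposures will preserve a dominant quartz pattern, together with double diffraction at g(mineral) ± g(quartz), where g denotes a reciprocal lattice vector. Deleting the host's reflections cannot clear that. Fortunately, at your voltage quartz amorphizes ahead of both suspected minerals, and I would let it do so.

Start with everything that needs pristine material. Image the laminae, calibrate on distant quartz at 4.26 and 3.34 Å, and measure valence with a defocused probe, since a surviving lattice does not guarantee an unchanged oxidation state.

Next, choose your least valuable lath for a trial, because the selectivity is a working observation with no measured dose limits. Take a pattern, then illuminate the lath and all the quartz in the selected area at routine imaging intensity. Inspect the pattern at intervals, and narrow the beam gradually if it stays unchanged, never to a full focus. Stop as soon as the quartz spots have yielded to a halo near 4 Å, and note flux multiplied by time for later targets. If the lath fades equally fast, fall back on low-dose nanobeam diffraction of grains extending through the foil.

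Repeat the pattern at the original tilt. The mineral reflections should hold their places while the quartz-related extras vanish. Treat newcomers, particularly magnetite's at 2.97 and 2.53 Å, as signs of decomposition.

Now orient each treated grain and collect your final patterns, by nanobeam where neighbours crowd it. Irradiate again whenever tilting introduces crystalline quartz, and keep the beam blanked between operations. View laths edge-on, arranging the camera length and beamstop to resolve a 0.43 nm⁻¹ separation.

Index several grains by angles and d = 1/|g|. Report greenalite only when the roughly 23 Å superlattice accompanies the 7.2 Å basal repeat, which is not unique to it. Test the rhombs against siderite's 3.59, 2.79, 2.35 and 1.73 Å.

Finish with X-ray spectra, taking silicon ratios only from foil-spanning grains, as the treated host still supplies silicon and oxygen.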